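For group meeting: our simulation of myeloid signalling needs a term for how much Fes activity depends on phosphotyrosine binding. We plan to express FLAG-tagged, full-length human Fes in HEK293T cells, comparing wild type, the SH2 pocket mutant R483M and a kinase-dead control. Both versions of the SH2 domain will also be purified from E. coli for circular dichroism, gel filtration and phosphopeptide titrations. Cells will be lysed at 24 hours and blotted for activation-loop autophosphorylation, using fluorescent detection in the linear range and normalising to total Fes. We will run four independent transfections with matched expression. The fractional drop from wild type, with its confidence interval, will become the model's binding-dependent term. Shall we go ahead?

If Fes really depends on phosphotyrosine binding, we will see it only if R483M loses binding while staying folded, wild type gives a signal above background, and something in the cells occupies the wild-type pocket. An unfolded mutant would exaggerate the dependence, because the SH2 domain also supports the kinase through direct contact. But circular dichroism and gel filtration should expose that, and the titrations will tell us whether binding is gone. Suppose, though, that binding contributed nothing. Could we still get every result we are hoping for? We could, if replacing the arginine slightly rearranged the surface that supports the kinase. Secondary structure and size would look normal, peptide binding would be gone, and autophosphorylation would fall. Nothing we have tells us whether that happens, so the present design risks giving the simulation a large binding term that really describes a damaged contact.

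I would hold the term back until we have looked at that contact by NMR. We can grow the two SH2 preparations in ¹⁵N medium, record matched HSQC spectra without ligand, and locate the assigned peaks that move well beyond background on the active Fes structure. If only the pocket changes, we proceed with R483M, provided wild type stands clear of kinase-dead. If the interface changes too, we screen other pocket substitutions in the same way and take our number from one that loses binding while sparing that surface.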